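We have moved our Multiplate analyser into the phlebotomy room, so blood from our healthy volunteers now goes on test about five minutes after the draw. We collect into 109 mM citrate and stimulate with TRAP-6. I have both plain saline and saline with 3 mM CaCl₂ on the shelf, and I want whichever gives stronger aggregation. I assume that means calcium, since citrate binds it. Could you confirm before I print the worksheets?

Your five-minute interval changes the answer, so use plain 154 mM NaCl. Calcium helps citrated blood that has rested for 30–120 minutes, but at five minutes its TRAP response is about 30% below its rested level. The saline response is already full by then and appears to be the larger one.

The evidence is limited, so check it before printing. Split blood from several volunteers, run both diluents in parallel at five and 30 minutes, and calculate the mean paired difference and its confidence interval at each time.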